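It seems obvious to a sequencer that more DNA extract makes a better library. In rapid nanopore preparation, however, the accompanying Qiagen EZ1 buffer reportedly inhibits the reaction, possibly through its preservative. In general, raising the dose of a sample raises the dose of everything in it.

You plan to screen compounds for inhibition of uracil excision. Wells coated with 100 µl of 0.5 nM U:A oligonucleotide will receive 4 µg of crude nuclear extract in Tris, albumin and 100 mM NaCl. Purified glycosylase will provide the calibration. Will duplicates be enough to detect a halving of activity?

A large dose of a mixture can smother its own signal, a bias that replication cannot remove.

| Role | Library | Screen |
|---|---|---|
| Wanted | DNA | Glycosylase |
| Passenger | Elution buffer | Probably DNA-binding proteins |
| Casualty | Library preparation | Access to substrate |

Even untreated wells may barely cleave, so real inhibitors would be missed.

Using less sample suits the library, but here activity is already weak below roughly 0.5 µg and falls above it. Instead, put 1 µg/ml herring sperm DNA in all wells, including standards, as a competitor. Confirm that activity scales with extract up to 4 µg. Then use 2 µg wells to mimic a halving, and accept duplicates if they reliably distinguish the two loads.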